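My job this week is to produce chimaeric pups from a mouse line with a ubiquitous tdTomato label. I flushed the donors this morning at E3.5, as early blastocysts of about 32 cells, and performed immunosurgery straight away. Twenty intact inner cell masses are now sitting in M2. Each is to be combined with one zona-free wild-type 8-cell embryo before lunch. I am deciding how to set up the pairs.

I will stick each inner cell mass firmly to its host, using whichever side happens to meet it. Secure contact is what these pairs need.

The choice of side matters with late donors, around E4.5, whose primitive endoderm has sorted into a polarised sheet. That sheet must be placed against the blastomeres, because otherwise it stays outside where trophectoderm belongs and the embryo can implant without reaching term. Mine came directly from early E3.5 blastocysts and have had no extra day in culture. They have no endoderm sheet yet, so there is no face to choose. The ubiquitous red label is enough for following donor cells, and I have no need for an endoderm reporter.

I will bring the partners together in M2 with 300 µg/ml phytohaemagglutinin, rinse them in M2 and culture each pair in KSOM under oil. After about 24 hours, I will check that they have combined and contain red cells, then transfer them to the oviducts of day-one pseudopregnant females. Donors of this age can give live chimaeras with ordinary pairing.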